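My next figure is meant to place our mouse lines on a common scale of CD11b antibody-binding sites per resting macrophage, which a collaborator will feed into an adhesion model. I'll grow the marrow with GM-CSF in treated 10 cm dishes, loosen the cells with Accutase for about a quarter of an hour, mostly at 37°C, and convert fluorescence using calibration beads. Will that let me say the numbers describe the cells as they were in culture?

Not as I've planned it. The beads convert fluorescence into binding sites, but they never go through the harvest. In these macrophages, a warm, extended Accutase digestion shifts CD11b intensity somewhat relative to enzyme-free lifting on ice. I would be calibrating that shift along with the signal and passing it into the model. Treating all the lines alike wouldn't remove it from the absolute numbers.

What I need is 10 minutes of Accutase with no time above room temperature, followed by gentle scraping. That gives CD11b comparable to EDTA. I'll seed enough dishes to allow for a different live yield.

For each line, I also want replicate dishes lifted by scraping after 15 minutes in EDTA on ice, analysed in equivalent live gates. Any marker I add gets the same check, as F4/80 still disagrees moderately. EDTA kills roughly 30% of the cells, so a mismatch would show harvest dependence without telling me the true value.

I'm changing the digestion, and I'll send my collaborator both sets of estimates, labelled by harvest.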